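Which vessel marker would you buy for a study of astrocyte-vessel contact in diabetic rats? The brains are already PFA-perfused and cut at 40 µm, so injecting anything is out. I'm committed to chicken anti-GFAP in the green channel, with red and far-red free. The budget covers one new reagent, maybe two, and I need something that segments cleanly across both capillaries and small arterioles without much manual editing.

I'd buy mouse RECA-1, which labels rat endothelium, and detect it in far-red to avoid much of the autofluorescence of diabetic tissue. Use the second purchase for a rat-adsorbed Alexa Fluor 647 secondary if needed.

Collagen IV is tempting, but in perfusion-fixed rat brain, heavily GFAP-wrapped segments can stain weakly or not at all, even after pepsin. Your mask would drop the best-covered vessels and underestimate contact, perhaps unequally between groups. This may vary by antibody, so trust it only where an independent label confirms continuity.

1. Pilot RECA-1 for 48 hours at 4 °C in 0.3% Triton and 5% serum, using control and diabetic sections. Check that it continues through GFAP-dense stretches.
2. If vessels are patchy, try citrate at pH 6 and 80 °C for 30 minutes, checking that both labels survive.
3. Confirm labeling through the full depth, then smooth, threshold and fill the lumens. Don't patch gaps with GFAP, since that's what you're measuring.
4. Express contact as the fraction of vessel surface within a set distance of GFAP. Choose that distance from clearly apposed processes, separately for arterioles, whose muscle separates endothelium from endfeet. Fix it across groups, but check wall thickness, because diabetes can thicken the basement membrane.

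Tomato lectin is the cheaper, one-step alternative, but it also labels microglia, which means more editing, and it needs the same continuity check.

If money remains, add directly conjugated anti-smooth muscle actin in red to identify arterioles, applying it after the anti-mouse secondary. Report your measure as GFAP-positive contact, since GFAP misses much of the endfoot coverage on capillaries.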